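Proton NMR of fecal extracts is meant to measure metabolites from the areas of their peaks. Those peaks can sit on a broad, variable hump, probably from leftover macromolecules, and integration counts the hump as metabolite. Any measurement taken through a fixed spectral window collects whatever occupies that window.

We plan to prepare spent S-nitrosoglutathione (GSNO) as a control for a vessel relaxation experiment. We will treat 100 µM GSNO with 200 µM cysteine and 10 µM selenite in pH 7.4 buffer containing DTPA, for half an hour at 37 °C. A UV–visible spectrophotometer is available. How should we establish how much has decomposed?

We need to detect a small remainder in a mixture whose other contents are changing. If any of them spreads signal across the target's band, the remainder will be exaggerated. GSNO's weak 334 nm band corresponds to the metabolite peak, and secondary products of selenite and thiol supply the hump. A fully spent batch could therefore be rejected as half reacted.

Unlike the NMR background, this one grows in late, so timing helps to separate it. Absorbance falls as GSNO vanishes in about five minutes, then rises to a plateau that subtracting A500 cannot remove. Record GSNO alone, add selenite and then cysteine, and scan every 30 seconds. Calculate the fractional fall in A334 − A500 at its minimum, treating it as a lower bound if absorbance rebounds, and confirm in the spectra that the band is gone.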